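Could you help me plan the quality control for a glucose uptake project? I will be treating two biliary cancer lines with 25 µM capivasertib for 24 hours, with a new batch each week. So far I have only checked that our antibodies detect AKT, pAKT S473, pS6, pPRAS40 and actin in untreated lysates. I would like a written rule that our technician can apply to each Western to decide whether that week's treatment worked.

Base the decision on reduced phosphorylation downstream of AKT, and leave total AKT free to fall. A day of high-dose capivasertib, an ATP-competitive inhibitor, can lower the amount of AKT. The customary demand for a constant total band could reject well-inhibited cultures while keeping poorly treated ones.

1. Run about three independent pilots in each line at your intended dose and duration. Include replicate vehicle wells, probe all five targets, and measure viability in parallel.

2. Assess loading and integrity from actin or a total protein stain. Weaker AKT and pS6 beside intact actin fit a drug response. If every band weakens, investigate loading, degradation and cell death.

3. Calculate each target's fold change as (treated band/treated actin)/(vehicle band/vehicle actin). Do not depend on pAKT/total AKT, which climbs whenever AKT falls and pAKT stays level.

4. Verify that pPRAS40 drops along with pS6, because S6 reports on AKT only indirectly.

5. Record which way pAKT moves in each line. Capivasertib usually raises it despite blocking the kinase. Decreases have been reported with another ATP-competitive inhibitor, and whether drug or cell type is responsible is unclear. If pAKT/actin stays flat while pS6 falls, check whether AKT loss is hiding increased phosphorylation.

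6. Set numerical limits for each line from the treated pilots and the scatter among vehicles. Make sure that treated samples pass and that one vehicle compared with another fails. Fix the limits before any uptake measurements.

7. Give your technician this rule: "Accept the batch when loading is even and the pS6 and pPRAS40 fold changes are below their limits. Total AKT may be reduced or unchanged."

A pass will show that the pathway was inhibited. At 25 µM, you will still need separate evidence that any change in glucose uptake is specific to AKT.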